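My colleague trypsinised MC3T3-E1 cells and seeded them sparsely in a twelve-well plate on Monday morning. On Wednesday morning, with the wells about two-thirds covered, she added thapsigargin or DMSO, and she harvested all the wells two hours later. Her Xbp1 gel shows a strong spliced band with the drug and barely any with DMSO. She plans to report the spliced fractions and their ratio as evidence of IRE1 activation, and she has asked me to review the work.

Her analysis is appropriate. Controls become misleading when these cells are assayed soon after passaging, because attachment and spreading bring on Xbp1 splicing, with or without trypsin, that is strongest around 6 hours and over by 24. Her cells had two days between seeding and dosing and were still subconfluent, so that response had already passed. The DMSO wells are a valid resting baseline. She should calculate spliced/(spliced + unspliced) for each well, divide the drug value by the vehicle value, and report the fractions and ratio as planned.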